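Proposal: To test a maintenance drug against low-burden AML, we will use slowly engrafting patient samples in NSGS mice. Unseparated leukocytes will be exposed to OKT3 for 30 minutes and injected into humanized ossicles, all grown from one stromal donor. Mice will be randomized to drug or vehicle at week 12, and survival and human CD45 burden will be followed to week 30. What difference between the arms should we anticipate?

Review: Variation among stromal donors would be the usual concern, but a single donor supplies every ossicle. I am more troubled that contaminating cells are to be controlled by a short exposure and then delivered into a protected site. Such an exposure may only decorate them, leaving the host to dispose of them, which it probably does best in blood. The idea is untested, but the escape itself can occur, particularly beside a weak graft.

Patient T cells could thus expand in both arms and cause graft-versus-host disease during dosing. They would contribute to CD45 burden and to deaths. An effective antileukemic drug might then show no survival benefit, while one that suppresses lymphocytes might look excellent. As written, the difference between arms could say little about AML.

The applicants should inject intravenously. With poorly engrafting, unsorted samples, OKT3 pretreatment that holds by vein can fail in an ossicle, and venous delivery colonizes established ossicles about as well, even in unirradiated mice. They should use 1 µg per million cells for 15–30 minutes and inject 0.4–1.0 million cells without washing. As reports from other laboratories are mixed, they should confirm T-cell control before randomization and monthly afterwards. Human CD3-positive cells must be reported separately from those bearing CD33, CD34 or CD14, both in blood and in each ossicle at harvest.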